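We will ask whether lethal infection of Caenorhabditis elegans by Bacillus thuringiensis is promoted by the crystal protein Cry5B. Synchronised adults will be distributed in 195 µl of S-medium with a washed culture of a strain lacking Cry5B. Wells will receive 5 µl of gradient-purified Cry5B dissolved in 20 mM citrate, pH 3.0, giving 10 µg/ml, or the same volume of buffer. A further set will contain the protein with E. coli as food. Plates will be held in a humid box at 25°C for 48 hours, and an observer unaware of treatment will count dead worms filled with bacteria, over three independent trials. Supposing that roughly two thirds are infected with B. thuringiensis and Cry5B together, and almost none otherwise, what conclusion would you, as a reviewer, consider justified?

I would first check what your toxin wells receive besides Cry5B. The acidic vehicle is diluted fortyfold to 0.5 mM citrate in medium containing roughly 50 mM phosphate, so any pH shift will be small. Your buffer wells receive the same addition and the same washed bacteria, so that error really does cancel.

The E. coli comparison is less exact, because you count bacteria-filled corpses. A worm killed by toxin alone could score negative with E. coli but positive if Bacillus colonised it afterwards. To explain your result, though, toxin alone would have to kill about two thirds of the adults early enough for them to fill by 48 hours. Cry5B intoxication generally kills adults more slowly, so I think that is unlikely to dominate. Reporting total deaths in the E. coli wells would address it directly.

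You also supply purified, dissolved protein, whereas a producing strain delivers crystals alongside spores. Dose, timing and dissolution in the gut could all differ, and might change the infection rate considerably. That would matter if you claimed a natural frequency of infection. It does not undermine your question of whether the protein promotes infection, and adding it to a strain that lacks it is a clean way to isolate its contribution. Ingested crystals also release their toxin in the intestine, so you are acting on the same tissue.

As a reviewer, I would accept that Cry5B strongly promotes lethal B. thuringiensis infection of C. elegans under these conditions. Added at 10 µg/ml, it takes a strain that rarely infects to about two thirds infection in 48 hours, while neither the bacterium with buffer nor the toxin with E. coli produces that outcome. I would ask you to state that the protein was supplied externally, and would require a producing strain only for claims about natural delivery.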